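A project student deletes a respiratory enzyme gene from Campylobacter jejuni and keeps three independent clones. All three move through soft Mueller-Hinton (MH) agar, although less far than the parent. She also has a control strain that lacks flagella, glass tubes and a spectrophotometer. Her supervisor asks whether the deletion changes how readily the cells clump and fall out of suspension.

Question 1. The usual first move is to compare the strains in phosphate-buffered saline (PBS). Why might that mislead her?

Answer. Reduced swimming suggests that the flagella may be only partly impaired. Such cells can agglutinate like the parent in PBS, and in plain MH broth, yet fall behind in MH broth with 0.002% Tween-20. Her choice of liquid could therefore decide her conclusion. A control that stays suspended would show only that she can detect total loss of flagella.

Question 2. How should she carry out the measurement?

Answer. She should harvest the parent, the three clones and the control from overnight MH agar into MH broth. Each strain goes into three glass tubes, each containing 5 mL at OD600 1.0 with 10 µL of 1% Tween-20. She immediately withdraws the top 1 mL and reads it against the same medium. The other 4 mL stands untouched in air at room temperature. She carefully reads the top 1 mL at 24 hours, her main endpoint, and again at 48 hours. For each time, she calculates 100 × (initial OD − later OD) / initial OD.

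Because the recipe may not suit every mutant, her first run should include PBS and plain broth too. If parent and mutant both clear within a day, she needs separate tubes for earlier times. She then fixes the conditions, repeats with fresh cultures and reports each medium used.

Question 3. What would indicate a partial defect, and how could she confirm it?

Answer. At 24 hours the clones would lie between the settled parent and the cloudy control. A gap that disappears by 48 hours would suggest slower agglutination. Agreement among clones guards against phase variation. She should also complement the deletion, count flagella by electron microscopy and measure swimming in 0.4% MH agar, since other agars can change or even reverse a swimming difference. Finding no gap in one medium would not show that the flagella are normal.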